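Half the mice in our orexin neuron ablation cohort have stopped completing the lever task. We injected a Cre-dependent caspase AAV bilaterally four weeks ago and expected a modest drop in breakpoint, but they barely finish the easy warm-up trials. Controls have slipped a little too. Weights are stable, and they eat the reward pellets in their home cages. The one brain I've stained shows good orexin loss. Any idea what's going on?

My best bet is that you've made them narcoleptic. Extensive orexin loss causes sleepiness and sometimes cataplexy, which palatable rewards can trigger. The slipping controls suggest a smaller, shared problem too.

Video a few sessions to separate the possibilities:

- Gradually settling into immobility suggests sleep. Run shorter sessions, around 15 to 20 minutes, early in the dark phase.
- Abrupt collapse for ten seconds or more, followed by rapid recovery, suggests cataplexy. Try plainer pellets, especially if yours are chocolate, and score episodes separately.
- Staying active but ignoring the lever suggests reduced motivation, which eating free pellets doesn't exclude. Return to FR1, then build up gradually.
- Pressing without reward suggests equipment trouble. Test the levers and dispensers, and see whether failures cluster by box.

For the control drift, check for changes in feeding, lighting or testing time, and stop any extra reward pellets at home. Orexin-deficient mice can maintain weight on less food, so stable weight doesn't guarantee equal hunger.

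If video is ambiguous, EEG/EMG will distinguish sleep from cataplexy. Eventually, compare orexin counts in good and poor performers, with MCH staining for specificity, since lesion extent could explain the split. Until you know they are awake during the task, don't interpret low breakpoints as low motivation.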